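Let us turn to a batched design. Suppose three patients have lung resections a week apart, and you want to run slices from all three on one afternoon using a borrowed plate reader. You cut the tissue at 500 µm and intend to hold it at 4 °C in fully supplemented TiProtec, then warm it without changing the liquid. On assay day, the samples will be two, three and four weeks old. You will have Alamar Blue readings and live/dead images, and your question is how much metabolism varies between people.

Much of the variation you would see could come from the bottle. Fully supplemented TiProtec contains the iron chelators deferoxamine and LK 614. Your two-week sample will hardly be affected by them, but they can halve the activity of the three-week sample and cut the four-week sample to about a fifth of what it would otherwise retain. The microscope will not reveal this, since a membrane can stay intact around a barely active cell. You would blame the patient.

So, for this design, drop both chelators for everyone.

Here is how you proceed. As each lung arrives, let the slices recover overnight in culture medium, and take a baseline with the reader and settings you will use later. Randomly allocate 4 mm punches from the same slice to your conditions. Put them in the cold in 500 µL of solution with 1% penicillin/streptomycin, and do not replace it. On assay day, give them three hours at 37 °C in that solution. Follow with two hours of Alamar Blue in warm, phenol-red-free DMEM/F-12, in triplicate. Subtract the blank from both the stored and baseline readings, divide the first by the second, and multiply by 100.

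That tells you what each donor's tissue retained. Storage alone costs about half by four weeks, so use the fresh baselines to judge differences between people, and shorten the wait to a fortnight if you can.

Why would a protective additive do harm? Perhaps thick slices have too little oxygen for much iron-driven damage, while chelation removes iron needed for recovery. That is unproven, and the effect itself has only narrow support. Before risking precious tissue, try both formulations within the same donors, for your full storage time, and choose by activity after rewarming.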